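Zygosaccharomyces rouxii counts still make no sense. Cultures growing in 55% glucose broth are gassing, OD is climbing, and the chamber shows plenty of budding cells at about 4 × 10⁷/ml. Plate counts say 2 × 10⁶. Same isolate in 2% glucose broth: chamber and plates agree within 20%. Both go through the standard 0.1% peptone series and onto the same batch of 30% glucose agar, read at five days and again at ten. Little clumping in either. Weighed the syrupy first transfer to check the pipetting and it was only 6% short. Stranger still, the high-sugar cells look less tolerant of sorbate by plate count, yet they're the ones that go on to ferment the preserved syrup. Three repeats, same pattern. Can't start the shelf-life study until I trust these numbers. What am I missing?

My best bet is osmotic shock in the 0.1% peptone. Cells growing in 55% glucose accumulate polyols, and sudden dilution drives water in, killing or injuring them before they reach the agar. Cells from 2% glucose face no such drop. Sorbate injury could worsen that loss, explaining why the cells that ferment your syrup look least tolerant. Dividing by a sorbate-free control only cancels the loss if treated and untreated cells survive dilution equally well, and the bias would recur in every repeat. A 6% pipetting error cannot explain a twentyfold gap.

1. Split one high-sugar culture into parallel dilution series using 0.1% peptone with 0, 30, 40 and 50% glucose. Match the basis of your broth, since w/w and w/v differ greatly here. Use the same diluent at every step, mix thoroughly and keep the time to plating constant.
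2. Spread each series on your usual 30% glucose agar and on 50% glucose agar, such as MY50G. Include the 2% culture as a control, because concentrated diluent could shock it in the opposite direction.
3. Incubate at 25 to 30 °C, bagged against drying, and read at five and ten days.

If counts approach the chamber figure with sugar in the diluent, you have the cause. If they only recover fully on 50% agar, the step down onto the plate matters too. For a same-day clue, compare methylene blue staining after ten minutes in peptone or matched glucose, keeping the stain at the corresponding sugar concentration. Check what you dilute the chamber samples in as well.

If neither change helps, the chamber may be counting dead cells, since a minority can sustain gassing. Test a younger culture and run a most probable number series in high-sugar broth, which also serves as a fallback counting method.

For the shelf-life study, adopt the lowest diluent sugar concentration that gives full recovery, and verify it with sorbate-exposed cells from the actual syrup, held for your longest handling time. Keep weighing the first transfer. Repeat the sorbate comparison too, because the existing counts may seriously underestimate the spoilage risk.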